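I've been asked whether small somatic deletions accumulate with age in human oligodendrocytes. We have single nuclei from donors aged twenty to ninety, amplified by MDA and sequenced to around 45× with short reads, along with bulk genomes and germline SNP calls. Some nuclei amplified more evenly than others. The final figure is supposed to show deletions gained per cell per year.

My slope depends on each cell's burden. Requiring flawless SNP linkage would lose roughly 30% of deletions, because alignment errors make some junction reads resemble reference. I'll permit one such read on the deleted haplotype and no deletion reads opposite.

To handle the added artifacts, I'll fit each cell's candidates per phaseable position at read count c to k1 + k2·exp(−k3(c−2)), all nonnegative, dropping failed or nondecaying fits. Calls start where the exponential's share, summed upward, falls below 10%. For the age regression, I'll use k1 scaled to the genome.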